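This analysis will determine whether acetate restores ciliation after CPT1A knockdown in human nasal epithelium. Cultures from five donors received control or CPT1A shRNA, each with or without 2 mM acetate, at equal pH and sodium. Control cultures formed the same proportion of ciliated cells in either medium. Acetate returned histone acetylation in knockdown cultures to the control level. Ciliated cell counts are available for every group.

Rescue misleads when the supplement itself blocks differentiation, as 5 mM acetate or citrate can, possibly through feedback on fatty acid oxidation. That would require titration and separate blockade of cytosolic acetyl-CoA production, with depletion confirmed and knockdown or BMS-303141 tried before accepting a null. Because laboratories' findings differ, analysts should consult their own controls. Here acetate spares ciliation and reaches its target pool, so the standard analysis applies. We will report (supplemented knockdown − knockdown)/(control − knockdown), using log ciliated proportions, with a confidence interval across donors.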